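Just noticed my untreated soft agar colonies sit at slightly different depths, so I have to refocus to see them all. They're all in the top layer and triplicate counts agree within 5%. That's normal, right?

Yes, that's normal. Cells are suspended throughout the top layer when the agar sets, so colonies grow at different depths, and triplicates within 5% suggest your plating and counting are consistent. Carry on as you are, focusing through each field in one direction so you count each colony once, and use the same size cutoff for every well.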